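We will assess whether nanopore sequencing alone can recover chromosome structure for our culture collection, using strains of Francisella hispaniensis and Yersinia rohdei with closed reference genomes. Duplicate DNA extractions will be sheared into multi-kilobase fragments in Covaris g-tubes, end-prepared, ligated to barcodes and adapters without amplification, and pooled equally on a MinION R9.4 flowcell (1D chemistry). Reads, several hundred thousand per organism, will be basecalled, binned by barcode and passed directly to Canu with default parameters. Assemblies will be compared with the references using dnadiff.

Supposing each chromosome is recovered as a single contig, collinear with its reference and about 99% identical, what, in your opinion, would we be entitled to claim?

Let's start with what could make a single, collinear contig misleading. We assemble without the references and bring them in only for comparison, so the agreement is an independent test. The libraries are unamplified, and several hundred thousand multi-kilobase reads should give us, roughly, hundreds-fold coverage of chromosomes of about 2 and 4 Mb.

First we should consider repeats. Reads from g-tubes commonly run to around 8 to 10 kb, enough to span insertion sequences and most ribosomal operons, but not duplications tens of kilobases long. Could Canu collapse one and still give us a single contig? It could, but we would see missing sequence or a copy-number difference in dnadiff. If that output is clean, the concern is settled for these strains, although it remains for more repetitive ones. Duplicated contig ends and a shifted start position are ordinary consequences of assembling a circle.

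Next, some reads could land in the wrong barcode bin or be chimeric. To mislead us, they would have to support a false join consistently against deep correct coverage. They are likely to be a few percent at most, the two genera are very different in sequence, and a false join would break the collinearity we observed. We can dismiss that.

Then we have the remaining 1%, which amounts to roughly 20,000 to 40,000 differences per chromosome. We expect many to be systematic errors at homopolymers and methylated sites. They would disrupt many reading frames, but they are far too small to obscure the order and orientation of the sequence.

So we can claim that nanopore reads alone, with this workflow and depth, recovered the large-scale chromosome structure of both strains at about 99% consensus identity. That is a sound proof of principle for collection strains with similar repeat content. It does not establish finished base accuracy, plasmid recovery or success with repeats longer than our reads.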